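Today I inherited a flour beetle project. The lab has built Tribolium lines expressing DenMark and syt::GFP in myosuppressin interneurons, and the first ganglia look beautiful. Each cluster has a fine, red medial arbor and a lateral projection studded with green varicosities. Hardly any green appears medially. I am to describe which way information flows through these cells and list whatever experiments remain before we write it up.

The claim most at risk is that the medial arbor sends nothing. Peptides are packed in dense-core vesicles and classical transmitters in small clear ones, often in different places. If syt::GFP mainly accompanies the peptide here, those lateral varicosities are no positive control for small medial synapses. That preference is inferred from staining in a single fly cell class, so I must test it in beetles.

First, I need single cells traced with a membrane label, because one cell's axon crossing another's dendrite could look mixed.

Second, and most important, I will compare syt::GFP, nsyb::GFP, myosuppressin staining and DenMark in every region, even if that means building another line. Dscam17.1::GFP is an alternative dendritic marker in flies, whereas GFP::shal2 can miss fine arbors.

Third, I will score each function separately. DenMark with nsyb::GFP and no peptide suggests input plus synaptic output, however dark syt::GFP is. All labels together suggest peptide release as well. Peptide-rich varicosities without DenMark suggest peptide output, often non-synaptic. DenMark alone suggests input only once both vesicle reporters have been tried. Faint, even label along primary neurites is probably cargo in transit.

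Fourth, disputed regions go to serial-section immunogold electron microscopy. An active-zone reporter could guide me beforehand, though it is unvalidated here. I will require clustered clear vesicles or a dense bar facing a postsynaptic thickening, since classic T-bars may be scarce. If our antibody fails, I can express a peptide with a proven antibody, provided its native projections are distinguishable. To capture exocytosis, I will incubate in 0.4% tannic acid for 30 minutes before fixation.

I must also section between varicosities, or I might overlook a quarter or more of the synapses. Peptide labeling misses many peptide-poor profiles, so a low count will not establish rarity. For now, medial synaptic output remains unresolved.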